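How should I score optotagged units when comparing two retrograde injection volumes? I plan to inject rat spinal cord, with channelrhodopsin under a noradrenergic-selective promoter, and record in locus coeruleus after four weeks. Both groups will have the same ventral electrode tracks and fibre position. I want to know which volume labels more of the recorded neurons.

Uneven sampling of the nucleus is the obvious concern, but your matched tracks address that.

The subtler issue is reducing a graded response to yes or no, since a rigid definition drops real cases that look unusual. One bacterial mutation caller, in strict mode, discards true variants that it has labelled as mixed, though nobody knows why it labels them so. If you demand prompt spikes, your casualties will be slowly charging cells with little opsin. A volume giving weaker expression could then seem to label fewer neurons.

Count units that respond only to long pulses as tagged, because these cells apparently inhibit their neighbours. Pilot fifteen 1 s pulses at roughly 20 mW, 20 s apart, and require consistently increased firing with unchanged waveforms. Report latency separately. This hasn't held uniformly across labs, so verify noradrenergic-only expression at both volumes and collision-test some slow units.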